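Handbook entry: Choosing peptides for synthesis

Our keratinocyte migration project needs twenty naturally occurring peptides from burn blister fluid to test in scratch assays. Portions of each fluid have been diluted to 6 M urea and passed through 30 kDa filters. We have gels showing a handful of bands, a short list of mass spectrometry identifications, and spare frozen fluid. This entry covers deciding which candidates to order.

1. Re-extract spare fluid with 0.05% RapiGest or 0.1% trifluoroacetic acid in the 6 M urea, incubating for 30 minutes at room temperature before filtering. Urea by itself leaves peptides behind, so your list probably omits candidates.
2. Run both additives beside plain urea, using a single fluid. Extra bands then show that preparation restricted the original pattern.
3. Process the remaining fluids in the buffer that identifies the most unique peptides. Reinjecting old filtrates cannot restore missing material.
4. Order from the new lists, because the old one represents only what urea released.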